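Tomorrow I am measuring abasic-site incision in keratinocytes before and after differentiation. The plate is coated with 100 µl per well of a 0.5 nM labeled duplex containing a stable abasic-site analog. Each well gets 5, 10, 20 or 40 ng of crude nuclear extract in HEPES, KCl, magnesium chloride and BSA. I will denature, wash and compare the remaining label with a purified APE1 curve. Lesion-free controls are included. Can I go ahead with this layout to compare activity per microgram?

Yes, run it as designed. Crude extract can hide immobilized substrate, probably through DNA-binding proteins, when loads exceed roughly 0.5 µg per well. That is why glycosylase assays using micrograms of extract need competitor DNA. Your largest load is 40 ng, more than tenfold below that approximate level, and incision is normally measurable with so little protein, so your buffer can stay as it is. Convert retained signal using the APE1 curve, omit readings near its plateau, and check that the lesion-free wells remain intact. Compare the cultures where activity rises in proportion to protein.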